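A crab physiologist who finds little hormone in a storage organ will naturally assume that it has been released. But one molting hormone is concentrated in small regions that easily tear away, so dissection alone can make the organ seem emptied.

Likewise, a chemist who precipitates serum proteins without first adding acid gets weaker metabolite signals, probably because bound metabolites go down with the protein. For both, where the target resides determines whether it reaches the assay.

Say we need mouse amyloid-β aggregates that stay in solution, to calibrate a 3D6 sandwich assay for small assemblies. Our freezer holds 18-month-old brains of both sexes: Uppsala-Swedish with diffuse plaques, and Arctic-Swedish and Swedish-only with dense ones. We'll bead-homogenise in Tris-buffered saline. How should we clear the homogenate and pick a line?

Our pellet is the torn-off tissue or the precipitated protein, and what it takes depends on how the peptide is packed. This time, though, we want deposits removed, and the danger is that some escape. At 16,000 g, cores should sink, but diffuse plaque fragments probably remain suspended.

Screen at that force and you'd pick Uppsala-Swedish, whose rapidly aggregating peptide gives the biggest signal despite a lower total and fewer small oligomers. At 100,000 g it gives the smallest. So decide spin and tissue together. Homogenise at 1:5, clear for an hour at 16,000 g, and then spin at 100,000 g. Start with the two dense-plaque lines, and take whichever final supernatant supplies more volume at your working signal.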